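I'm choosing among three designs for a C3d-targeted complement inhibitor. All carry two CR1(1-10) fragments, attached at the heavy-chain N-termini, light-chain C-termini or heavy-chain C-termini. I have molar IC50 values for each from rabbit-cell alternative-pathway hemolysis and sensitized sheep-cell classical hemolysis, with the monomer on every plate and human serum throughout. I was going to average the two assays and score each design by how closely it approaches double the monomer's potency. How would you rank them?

Rank them within each pathway, because double is a suitable benchmark only for the classical assay. Calculate R as monomer IC50 divided by fusion IC50, per mole of intact protein at matched serum dilution. For the heavy-chain C-terminal design, usually the best geometry, expect classical R near two and alternative R around 6-12. The extra gain probably comes from tethered units gripping neighboring C3b molecules, a mechanism you can probe with a single-CR1 fusion. Averaging would hide this difference, and your score would favor a design that had lost its bivalent advantage.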